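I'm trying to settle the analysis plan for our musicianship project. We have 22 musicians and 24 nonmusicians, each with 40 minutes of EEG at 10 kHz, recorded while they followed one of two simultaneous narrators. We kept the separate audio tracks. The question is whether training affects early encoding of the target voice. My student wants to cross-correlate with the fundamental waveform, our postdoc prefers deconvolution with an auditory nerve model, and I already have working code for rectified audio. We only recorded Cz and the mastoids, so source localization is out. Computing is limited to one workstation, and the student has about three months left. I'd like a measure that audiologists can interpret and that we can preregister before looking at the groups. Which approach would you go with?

I'd go with your postdoc's auditory nerve model deconvolution. It gives a wave V with a latency and amplitude that audiologists recognize, usually with a better signal-to-noise ratio than rectified audio. Cross-correlation with the fundamental waveform suits questions about pitch tracking, but its oscillating response is harder to interpret and can include cortical contributions. Your montage is fine for wave V.

Here is the plan I'd preregister:

1. Run each track through a published implementation of the Zilany model at its presentation level, averaging over both polarities. Compute the regressors once and save them, since this is the slow step on one workstation.

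2. Reference Cz to the averaged mastoids, apply a first-order causal high-pass at about 30 Hz, and remove mains noise. Correct for earphone delay, model delay and clock drift.

3. Zero the EEG wherever either track is silent for over 490 ms, noting the fraction lost. Such pauses evoke attention-dependent cortical responses that can shift the baseline under wave V despite filtering, and could pass for a training effect. The size in your data is uncertain, so plot long negative lags with and without masking, and confirm that baselines agree before comparing peaks.

4. Fit target and masker together in the frequency domain from that same EEG, weighting segments by inverse variance.

5. Make target wave V peak-to-trough amplitude the primary outcome, with latency secondary. Set the window from the pooled grand average, expecting a peak around 6 to 9 ms. Base exclusions on prestimulus noise, because excluding small responses could bias the group comparison.

6. Compare groups adjusting for age, sex and hearing thresholds, and for narrator if that varied. Test the group by stream interaction too, as it separates a target-specific advantage from generally larger responses. Attribute it to attention only if the same passages served as both target and masker, since even one narrator's stories can give different responses.

Give the student three weeks to get this working with group labels hidden, using your rectified audio code as a check. Decide between them on split-half reliability, then register. If the model is too slow, a simpler gammatone filterbank with adaptation is a good substitute, and your existing code is the fallback. Check for a mastoid muscle response around 10 to 15 ms, which can distort the trough.

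With 22 and 24 people, you have 80% power only for a difference of about 0.85 standard deviations, so report confidence intervals and describe any effect as an association with musicianship.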